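When a specimen's colour changes during a measurement, the instrument reports a change in the target. Bacteria cultured in wood hydrolysate illustrate this. They can bleach the dark liquid while clouding it, so optical density stays level despite growth. Sterile medium is a poor blank, because it never undergoes the bleaching.

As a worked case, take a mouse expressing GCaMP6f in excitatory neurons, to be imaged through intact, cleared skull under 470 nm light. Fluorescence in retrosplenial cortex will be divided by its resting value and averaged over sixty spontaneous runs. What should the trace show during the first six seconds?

Blood corresponds to the dark liquid, and the resting baseline to the sterile blank, since it misses whatever running does to the vessels. Less blood brightens the image, and more dims it.

The timing must be learned by observation. In this preparation, running can produce a fast rise and then a slow decline even without an indicator. Constriction of overlying vessels may cause the rise. Expect any real activity to be mixed with this pattern, which exaggerates early activation and imitates later suppression.

Interpretation requires GFP-only mice matched for expression, preparation and running speed. Process them identically, including any 405 nm correction, which should be trusted only if it flattens their traces early and late. Accept calcium activity where it clearly exceeds the control. Substituting glass for skull largely removes the fast component, but the slow one must still be measured with GFP.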